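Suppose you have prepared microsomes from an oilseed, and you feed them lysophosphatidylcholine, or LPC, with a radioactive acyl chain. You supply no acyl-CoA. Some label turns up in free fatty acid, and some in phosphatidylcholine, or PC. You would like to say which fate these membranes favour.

Your pipette may decide the answer, because flooding membranes with LPC can make fatty acid displace PC as the main product. Measure their own LPC first, and add about that much. For safflower, think of roughly 14 nanomoles per milligram of protein. The tipping point is unknown and the evidence slim, so check doses from half to five times the pool.

Then compare fatty acid counts with PC plus diacylglycerol, which probably comes from PC. When you calculate nanomoles, remember that an equal unlabelled pool halves your specific activity.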